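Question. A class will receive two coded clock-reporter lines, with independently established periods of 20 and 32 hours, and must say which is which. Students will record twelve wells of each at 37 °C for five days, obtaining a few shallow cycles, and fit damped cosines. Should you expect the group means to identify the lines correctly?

Model answer. All wells pass through one analysis, and agreement among replicates cannot expose an error that the analysis gives them all. In brain imaging, for instance, the network layer that best matches a region can replicate across listeners yet change with the comparison metric.

Here, cosine fits, peaks, troughs and crossings could well disagree by two or three hours. In weak rhythms, that can reverse the apparent direction of a modest treatment effect.

Reversal, however, requires errors comparable to the real difference. These lines are twelve hours apart, and only their order is wanted. Even moving each mean three hours toward the other leaves that order intact. Expect a correct identification: fit the cosines as planned, and label the group with the shorter mean as the 20-hour line.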